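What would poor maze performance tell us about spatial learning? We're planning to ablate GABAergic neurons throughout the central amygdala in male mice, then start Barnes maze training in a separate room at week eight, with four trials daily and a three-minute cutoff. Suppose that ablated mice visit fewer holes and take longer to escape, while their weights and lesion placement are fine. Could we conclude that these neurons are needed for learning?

Best answer: Your score depends on the animal getting moving, long after you have stripped out inhibitory cells. Such losses can tip connected circuits into seizures, and time spent seizing or recovering counts against any stopwatch.

This particular ablation can leave mice epileptic after one to two months, probably by disinhibiting the posterior basolateral amygdala. New environments, like your maze room, appear to provoke episodes. Slow escapes could therefore be ictal or postictal and wrongly suggest poor learning, however good the weights and histology.

You could claim only an effect of ablation, naming seizures as a possible cause. To go further, record synchronized video-EEG in both groups for several home-cage days and during transfers and the trials themselves. Report incidence, and analyze with and without trials overlapping seizures or EEG recovery. Because chronic epilepsy might explain even a remaining deficit, follow up with acute reversible inhibition, again under EEG.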